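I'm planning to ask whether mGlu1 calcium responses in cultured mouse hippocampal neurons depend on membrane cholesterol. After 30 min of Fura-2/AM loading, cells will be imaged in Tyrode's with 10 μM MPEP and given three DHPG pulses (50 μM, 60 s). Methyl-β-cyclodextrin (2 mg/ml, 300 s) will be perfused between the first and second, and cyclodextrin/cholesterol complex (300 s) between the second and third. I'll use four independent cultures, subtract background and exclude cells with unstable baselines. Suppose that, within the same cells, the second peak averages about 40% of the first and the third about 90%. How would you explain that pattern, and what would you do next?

Methyl-β-cyclodextrin at 2 mg/ml is roughly 1.5 mM, or 1,500 nmol per millilitre, against perhaps a few nanomoles of cholesterol per coverslip. Perfusion will not exhaust it, and extraction occurs over minutes, so partial depletion and reloading in 300 s are reasonable.

The main competing explanation is receptor desensitisation or calcium store depletion, since recovery also takes minutes. However, the second and third pulses each follow a similar stimulus and interval. Rundown should leave the third peak similar to or below the second, whereas it more than doubles. Dye loss and cell damage fail for the same reason.

Cyclodextrin could also bind the hydrophobic MPEP, which it outnumbers about 150-fold. That would unmask mGlu5 and enlarge the second response, so it cannot explain the fall.

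The likeliest explanation is that mGlu1 calcium signalling depends reversibly on membrane cholesterol, although the sensitive step could be the receptor, its coupling or downstream calcium handling. Next, run a three-pulse vehicle series and substitute cholesterol-saturated cyclodextrin at the first treatment, confirm depletion with filipin, and verify receptor identity with JNJ16259685. Then compare a muscarinic Gq response and measure surface mGlu1 to locate the affected step.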